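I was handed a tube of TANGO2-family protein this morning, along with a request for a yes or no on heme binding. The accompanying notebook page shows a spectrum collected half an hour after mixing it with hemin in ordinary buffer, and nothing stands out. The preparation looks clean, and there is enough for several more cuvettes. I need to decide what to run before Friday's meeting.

I will follow matched reactions, with and without 5 mM fresh DTT, for six hours in the dark. Hemin is ferric, and the Soret peak can take upwards of four hours to emerge, while reductant can bring it forward and strengthen it. That half-hour reading therefore settles little, and neither would a quick titration settle more.

I'll use 10 µM each of protein and hemin, scan hourly, and look near 412 nm after subtracting equally aged, buffer-corrected protein and hemin controls. Evidence for the delay is thin, so my own plateau will determine the titration's incubation time.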